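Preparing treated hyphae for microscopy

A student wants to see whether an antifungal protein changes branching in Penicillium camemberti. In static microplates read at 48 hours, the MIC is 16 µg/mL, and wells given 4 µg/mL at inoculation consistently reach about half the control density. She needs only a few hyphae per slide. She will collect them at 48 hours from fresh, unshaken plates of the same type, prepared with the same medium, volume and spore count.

She should use 4 µg/mL. A dose needs to be found afresh when cultures move from still wells to strongly shaken flasks, where an antifungal protein present from inoculation can prevent growth far below its plate MIC. Her hyphae, however, will grow under the very conditions in which she measured partial inhibition, so that measurement applies directly. She can set up replicate treated and buffer-only wells, confirm the usual reduction in density, and mount the hyphae at 48 hours. Counting branches per unit of hyphal length on coded slides then gives her comparison.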